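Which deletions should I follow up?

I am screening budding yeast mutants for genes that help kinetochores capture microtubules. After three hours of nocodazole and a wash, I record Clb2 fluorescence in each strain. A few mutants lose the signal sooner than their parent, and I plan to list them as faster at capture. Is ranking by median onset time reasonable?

That ranks APC/C activation, and your hits could simply slip more readily. Even in wild type, over half of cells completing Clb2 degradation after a long arrest can start with the checkpoint unsatisfied. Washing may promote this by leaving too few unattached kinetochores to hold the arrest reliably.

Refilm the parent and hits from G1 with Mad2-GFP and Clb2-mCherry. At each cell's degradation onset, score slippage if its spot-filtered Mad2 maximum exceeds 1.1 times the highest G1 value. Measure that fraction for every strain before claiming better capture.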